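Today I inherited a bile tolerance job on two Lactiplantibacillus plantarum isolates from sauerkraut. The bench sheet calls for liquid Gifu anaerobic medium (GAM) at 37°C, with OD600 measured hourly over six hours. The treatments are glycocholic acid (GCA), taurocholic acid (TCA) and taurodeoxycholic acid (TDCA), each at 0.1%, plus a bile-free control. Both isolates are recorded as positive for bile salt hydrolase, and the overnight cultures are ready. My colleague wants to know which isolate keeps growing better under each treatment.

The natural first move is to make everything up at 0.1% and read the cultures each hour as written. Is there any reason for me to do otherwise?

The difficulty I know of arises with glycodeoxycholic acid (GDCA). On admittedly sparse evidence, GAM containing 0.1% of it can harden over time until sampling fails, which is why it is used at 0.05% for a six-hour curve. My sheet lists GCA, TCA and TDCA, with no GDCA anywhere. TDCA does carry the same deoxycholate core, but it is usable in GAM at 0.1%, just like the two cholates. The hydrolase result does not change my mind either. A strain can deposit precipitate over several days on TDCA agar and still be readable in a short broth assay.

I will go ahead at the stated concentrations.

1. I will prepare GAM with each salt at 0.1%, or 1 mg/mL, along with plain GAM, and reserve some of each as sterile blanks.
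2. I will inoculate replicate tubes with each isolate at the same starting density, allowing enough volume for seven samples.
3. I will incubate cultures and blanks together at 37°C. At time zero and every hour through hour six, I will mix each tube, take an aliquot and read its OD600, diluting any that exceed the instrument's linear range.
4. I will subtract the matching blank, account for dilution and work out 100 × treated OD600 / bile-free OD600, always using the same isolate's control from the same hour.
5. I will plot those percentages against time and compare the isolates within each treatment, showing the spread among replicates.

The isolate that stays closer to its own control is the more tolerant under that condition. I will label the axis as relative turbidity, and if my colleague wants to say that cells were killed, I will add colony counts. I can start making up the tubes now.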